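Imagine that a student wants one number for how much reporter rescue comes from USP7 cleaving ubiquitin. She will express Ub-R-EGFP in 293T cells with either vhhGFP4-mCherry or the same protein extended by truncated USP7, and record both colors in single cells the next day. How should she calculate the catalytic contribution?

At matched mCherry, call GFP with the active fusion A, with nanobody alone N, and with a catalytically dead fusion D. Then:

A − N = (A − D) + (D − N).

Only A − D compares proteins differing just in catalysis. With this tight tether, D can approach A, whatever the mechanism, so the second term can dominate. Subtracting D then leaves little signal. The nanobody mutation R35Q restores dependence on catalysis while keeping about half the stabilizing activity. She should therefore build all three constructs with R35Q and report A − D.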